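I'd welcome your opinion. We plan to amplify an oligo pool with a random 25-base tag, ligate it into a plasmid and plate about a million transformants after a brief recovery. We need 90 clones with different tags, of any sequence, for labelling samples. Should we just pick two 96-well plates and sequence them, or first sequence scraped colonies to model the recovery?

You are drawing from a mixture after a step that may favour some of its members. That can leave particular sequences almost unobtainable, much as short-read genome assemblies lose repeated transfer RNA genes at any depth. In cloned oligo pools, it can put recovery of a fixed design list far below the amplicon forecast.

But the damage depends on needing particular members, or on sampling so heavily that you keep meeting the same ones. You want any 90 tags from an enormous library, and will touch only a tiny fraction of the transformants. A tag that clones poorly is simply replaced by another that serves equally well. Pick your two plates, sequence the clones as usual, and keep 90 with clean, distinct tags.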